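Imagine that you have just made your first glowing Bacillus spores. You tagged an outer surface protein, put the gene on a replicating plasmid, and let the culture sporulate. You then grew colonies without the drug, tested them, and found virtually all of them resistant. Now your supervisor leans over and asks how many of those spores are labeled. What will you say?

Say that you need to look. Even above 99% resistance, plasmid strains can give plenty of dark spores, because inheriting a marker doesn't ensure being coated with fluorescent protein. Find a few hundred spores in brightfield first, compare their fluorescence with untagged ones, and divide the positives by the total. Whenever that fraction matters, put one copy of your fusion into a neutral chromosomal site. You'll lose brightness, but you can expect over nine in ten to glow. We know this only for exosporium proteins in one species, so count your new strain too.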